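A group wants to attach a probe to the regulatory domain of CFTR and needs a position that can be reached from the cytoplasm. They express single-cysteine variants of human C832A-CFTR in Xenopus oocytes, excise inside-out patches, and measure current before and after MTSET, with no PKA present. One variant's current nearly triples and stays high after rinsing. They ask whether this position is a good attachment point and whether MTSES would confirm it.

Compare the variant with identically treated C832A, and do not use MTSES for confirmation. The reason follows from what produces the signal.

Leak-subtracted current is I = N × i × Po, the product of channel number, unitary current and open probability. With N constant, F = I(after MTSET)/I(ATP alone) captures every effect of the reagent on conduction and gating, wherever it acts. If the effects are roughly independent, then F(variant) ≈ F(parent) × F(site).

Reading a tripling as labeling assumes that F(parent) is one. However, C832A retains native cysteines, and MTSET alone increases its current two- to threefold, whether or not it is phosphorylated. Rinsing does not undo the pre-PKA increase. Here F(site) is therefore near one, which leaves labeling undecided, since attachment could be silent. A responsive regulatory site might rise ten- to twentyfold overall. Require F(variant) to exceed F(parent) significantly.

With MTSES, even 50 µM causes strong, irreversible inhibition of the parent, leaving an unreliable denominator.

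Laboratories do not all agree on these effects, so measure both in your own oocyte patches.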